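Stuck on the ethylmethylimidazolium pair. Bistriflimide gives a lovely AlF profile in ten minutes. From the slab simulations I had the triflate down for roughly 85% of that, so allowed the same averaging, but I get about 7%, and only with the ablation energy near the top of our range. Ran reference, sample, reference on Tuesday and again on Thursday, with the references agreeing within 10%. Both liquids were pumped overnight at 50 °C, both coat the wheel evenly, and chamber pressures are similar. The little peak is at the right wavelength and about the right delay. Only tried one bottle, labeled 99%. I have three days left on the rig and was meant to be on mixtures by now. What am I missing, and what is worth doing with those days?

Your 7% is probably real. Under ablated aluminum, triflate gives roughly a tenth as much AlF as bistriflimide, even with similarly exposed CF₃ groups. Competing reactions or loss of AlF before it escapes are the likely reasons, though the mechanism is unsettled, and slab simulations capture neither. Your references largely clear the rig, and needing high ablation energy is normal for so weak a signal.

A surface-active contaminant is less likely but worth one day, since traces of silicone grease or a long-chain impurity can cover a 99% liquid and survive overnight pumping. Clean the wheel and bath, then run triflate from another supplier or lot, checked by proton and fluorine NMR, between references at identical ablation energy. If you can't borrow any, pipette from well below the surface of yours, or treat some with activated charcoal, filter and dry overnight. A large recovery points to contamination. The same 7% from an independent batch supports chemistry, whereas no change with your own bottle settles little.

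Save some untreated liquid for angle-resolved XPS, which needs no rig time. Silicon or excess carbon at grazing emission would reveal an overlayer.

Spend the other two days on mixtures, and start drying them tonight. If they contain triflate, stay at high energy and measure three or four compositions plus both pure liquids. Plan the averaging from your measured yields, and don't read AlF as total surface fluorine. If the bottle remains suspect, run other pairs first or treat the series as provisional. Don't try to average pure triflate up to reference quality: that takes about 14 times longer if shot noise dominates, and 200 times if background does.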